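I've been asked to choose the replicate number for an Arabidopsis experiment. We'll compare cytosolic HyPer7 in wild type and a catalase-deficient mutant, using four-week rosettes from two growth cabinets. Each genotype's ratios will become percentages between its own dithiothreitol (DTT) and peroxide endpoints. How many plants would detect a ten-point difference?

Before counting plants, I notice that the correction assumes a standard behaves alike in both groups. If it doesn't, the mismatch becomes a reproducible effect that replication only sharpens. Exon arrays do this: subtract an exaggerated estimate of a gene's increase from its segments, and they look spliced out, even at strict significance thresholds.

My standard is the DTT floor. Should it sit too high in the mutant, I'd underestimate oxidation there and might erase a real ten-point excess.

DTT can oxidise HyPer7 in redox-altered *Nicotiana benthamiana*, probably by inducing peroxide. For this mutant that's just a suspicion, so a pilot comes first: 10 mM DTT versus mock, at three minutes, in both genotypes. Wherever the ratio doesn't fall, I'll use cytosolic ascorbate peroxidase alone, if it reads reproducibly below an enzyme-free control. My fallback is an explicitly wild-type-referenced scale, or ratios relative to wild-type mock if maxima differ. I'll calculate replicates from the between-plant variance on whichever scale survives.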